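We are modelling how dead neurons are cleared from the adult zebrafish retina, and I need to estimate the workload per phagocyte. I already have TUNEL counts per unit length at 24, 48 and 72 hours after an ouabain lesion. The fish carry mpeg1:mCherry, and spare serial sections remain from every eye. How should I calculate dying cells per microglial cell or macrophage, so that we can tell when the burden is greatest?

Most people would divide the TUNEL count by the number of red cells, but that would inflate the burden. Many apparent macrophages lack mCherry at these times, even though essentially all leukocytes in control retina carry it. If the missing share varies by day, your peak could shift too.

Rebuild the denominator by staining three or four non-adjacent sections per fish for L-plastin, using a far-red secondary and DAPI. Within the layers scored for TUNEL, count all intact nuclei surrounded by L-plastin, ignoring reporter status and excluding engulfed pyknotic nuclei. Express both measurements as 100 × count / length in µm along the outer nuclear layer's base.

At each time, use Mpx on adjacent sections to confirm that neutrophils are rare, and H&E to confirm that vacuolated, debris-filled macrophages predominate. Subtract neutrophil density if it is appreciable. Then divide TUNEL density by the resulting density for each fish.

Avoid a fixed correction factor, because the evidence for the shortfall is sparse. Measure it daily as 1 − (double-positive cells / L-plastin-positive cells).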